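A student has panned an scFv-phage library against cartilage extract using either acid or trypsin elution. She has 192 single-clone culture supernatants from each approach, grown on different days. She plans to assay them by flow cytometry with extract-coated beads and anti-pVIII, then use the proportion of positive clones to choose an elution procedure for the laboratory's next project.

1. How could routine washing mislead her choice?

Washing before anti-pVIII lets nonspecifically attached phage stain strongly, so the batch with higher titres may appear richer in binders.

2. What should she do instead?

She should add anti-pVIII at 1 µg/mL directly to the bead and phage mixture, shake for one hour, and only then pellet and wash. Free phage probably capture surplus antibody, yet binders remain detectable.

3. How can she verify this thinly tested approach?

She should stain scFv-free phage at 10^8 to 10^10/mL both ways, choose the flattest, least variable background, and confirm that a known binder still shows.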